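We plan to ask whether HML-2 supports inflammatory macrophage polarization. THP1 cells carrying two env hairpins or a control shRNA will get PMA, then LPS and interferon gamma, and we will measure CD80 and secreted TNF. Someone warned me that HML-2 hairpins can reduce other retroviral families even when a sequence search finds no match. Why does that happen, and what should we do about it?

The cause is unsettled. Loss of HML-2 RNA might weaken interferon or NF-κB signaling that sustains the other families. Or partial matches, missed by the search, might let the hairpins silence them or a host factor that controls them. The effect itself is clear: in THP1 cells, at least one env pool also lowers HERV9NC, HERVK3 and HERV4 RNA. The plan is the same whichever explanation is right.

1. Pick about five other families expressed in your macrophages, some distant from HML-2, and use primers that cannot amplify your target.
2. Run RT-qPCR before and after polarization, starting with your validation cDNA. Use three biological replicates per line and controls without reverse transcriptase.
3. Call the knockdown specific among those families only if the confidence intervals exclude a meaningful loss.
4. If any decline, repeat with each hairpin alone. Replace one that lowers them when an equally potent one does not.

For as long as several families are down, describe any CD80 or TNF change as following a knockdown of several families, and do not assign it to HML-2 alone.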